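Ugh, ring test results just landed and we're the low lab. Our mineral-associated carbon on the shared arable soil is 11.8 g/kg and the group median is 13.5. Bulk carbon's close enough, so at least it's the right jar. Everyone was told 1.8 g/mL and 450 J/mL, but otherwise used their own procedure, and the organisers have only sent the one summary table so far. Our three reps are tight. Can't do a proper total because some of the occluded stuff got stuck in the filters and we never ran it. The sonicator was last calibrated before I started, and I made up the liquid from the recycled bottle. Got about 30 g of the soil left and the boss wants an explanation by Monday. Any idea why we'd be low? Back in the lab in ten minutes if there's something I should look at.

How many times did you rinse the heavy fraction? My best bet is that the carbon left in those rinses. The liquid loads the soil with sodium, so washing the salt out probably disperses clay and dissolves organic matter. A few washes can cost enough to explain your gap, and longer spins won't recover dissolved carbon. Carbon-rich clay may also be on those filters. Tight reps fit a consistent procedural loss.

Next is recycled liquid above 1.8 g/mL, which floats off mineral-associated carbon. The sonicator comes third: excess energy could shift carbon out of the heavy fraction, but a worn probe usually underdelivers, which would make you high.

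When you get back, weigh 10 mL of the liquid you used, expecting 18.0 g. Save the filters and any washings, and look for mineral coating, cloudiness or brown colour. Check that 11.8 is heavy-fraction carbon concentration times its share of the starting dry mass. Then calibrate the probe by timing the warming of a known mass of the liquid, using its heat capacity.

Ask the organisers today for fraction masses, carbon concentrations and methods, especially wash counts and whether anyone's mineral pool includes sand that yours excludes, or was calculated by difference.

If you can, rerun 5 g duplicates in fresh liquid at verified density and energy, one pair washed as usual and one with the pellet dried unwashed. Use the salt-inclusive mass for that pair, check the reagent for carbon, and keep all fractions and rinses. That leaves 10 g to test the recycled liquid. For Monday, say that bulk carbon agrees, the 1.7 g/kg gap most likely arose during washing or separation, and the rerun will test whether that carbon was lost or landed in another fraction.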